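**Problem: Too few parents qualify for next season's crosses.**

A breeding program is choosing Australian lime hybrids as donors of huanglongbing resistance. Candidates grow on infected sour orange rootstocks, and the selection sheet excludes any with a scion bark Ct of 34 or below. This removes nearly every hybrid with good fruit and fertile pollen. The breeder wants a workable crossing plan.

**Likely cause:** The filter may exclude resistant parents. Bacterial DNA, probably supplied by the rootstock, can reach even shoot tips, occasionally at susceptible levels, without leaf infection or transmission.

**Fix:** Reinstate candidates excluded on bark alone, and treat crosses as provisional. Alongside susceptible controls, retest leaves over time, graft apical budwood onto healthy sweet orange for testing at 12 and 24 months, and lastly force and test regrowth. Collect pollen before cutting back. Advance families whose candidate parents stay negative in all three tests while controls become positive.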